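After six days in serum-free culture, rat insulin-producing cells are nearly all alive, yet no longer divide in response to a steroid that works on day one. Nobody knows why. Similarly, yeast's ADH2 promoter is strong in cells raised on ethanol, but weak in cells that reach ethanol by exhausting glucose in minimal medium, possibly because protein synthesis is then limited. In both, earlier conditions govern the response.

**Exercise**

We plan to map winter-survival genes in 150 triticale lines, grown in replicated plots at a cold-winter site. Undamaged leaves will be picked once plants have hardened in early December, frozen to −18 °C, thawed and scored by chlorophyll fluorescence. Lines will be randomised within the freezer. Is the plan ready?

**Solution**

Not yet. It controls the challenge while assuming that the lead-up is adequate, although living material retains the effects of that lead-up. Weeks in the field correspond to days in the dish, or to the yeast's previous food. December scores tend to reflect survival weakly, so real survival genes could be missed.

Unlike the rat cells, these leaves become more informative with waiting, which the analogy could not tell us. Their membranes may need natural freezing first. Collect about ten undamaged leaves per line in February, after prolonged frost and before growth resumes. Before mapping, check that line means for reaction-centre density, trapping and electron transport per cross-section all correlate negatively with dissipation. Positive or mixed signs suggest insufficient acclimation, so resample later.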